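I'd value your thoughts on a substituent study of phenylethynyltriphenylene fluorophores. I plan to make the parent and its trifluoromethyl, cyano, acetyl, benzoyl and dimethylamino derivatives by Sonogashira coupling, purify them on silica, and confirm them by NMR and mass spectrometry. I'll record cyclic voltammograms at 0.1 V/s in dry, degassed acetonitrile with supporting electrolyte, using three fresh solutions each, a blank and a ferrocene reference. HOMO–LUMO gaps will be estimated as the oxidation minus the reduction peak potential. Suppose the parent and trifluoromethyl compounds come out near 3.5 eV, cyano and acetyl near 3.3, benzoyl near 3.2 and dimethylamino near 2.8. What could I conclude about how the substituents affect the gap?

Your subtraction measures how far apart it is in potential to remove and to add an electron, which approximates the orbital gap in solution. If either wave is irreversible, kinetics and follow-up chemistry will displace its peak, roughly by tens of millivolts to a tenth of a volt or so. With one scaffold, solvent and scan rate, much of that error should be shared, and the reference offset cancels. The remainder could blur 3.2 against 3.3 eV, but is very unlikely to produce a 0.7 eV decrease.

The substituent can also change where the electron goes or comes from. Oxidation will centre on the aminophenyl unit in the dimethylamino compound, and reduction will have considerable carbonyl character in the ketones. Because these groups are conjugated with the framework, that is part of the substituent effect you want to measure, although the gaps needn't equal the emission energies.

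You could reasonably conclude that trifluoromethyl leaves the electrochemical gap essentially unchanged, the conjugating acceptors narrow it modestly, by about 0.2–0.3 eV, and dimethylamino narrows it most, by about 0.7 eV. This fits a mainly inductive group lowering both orbitals together, cyano and acyl groups preferentially lowering the LUMO, and a strong donor raising the HOMO. Your separate oxidation and reduction potentials will let you check those assignments. Report the values as peak-derived estimates, and treat benzoyl, acetyl and cyano as a closely spaced group.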